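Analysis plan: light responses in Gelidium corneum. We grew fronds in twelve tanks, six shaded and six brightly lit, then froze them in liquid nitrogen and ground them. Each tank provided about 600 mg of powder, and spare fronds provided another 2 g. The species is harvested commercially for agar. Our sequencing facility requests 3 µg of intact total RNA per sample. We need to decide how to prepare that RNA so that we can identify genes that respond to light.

We will extract by rapid guanidine lysis and silica column purification. For agar-producing red seaweeds, this should recover roughly four or more times as much RNA as CTAB with lithium chloride precipitation, generally with better integrity.

The agar content might suggest CTAB or a specialist polysaccharide kit, but either could leave us short of the facility's requirement. CTAB's advantage lies mainly in brown seaweeds, whose phenolics and alginate interfere with columns. Reds carry fewer interfering compounds, so prompt RNase inactivation probably matters more, while prolonged handling and precipitation lose RNA.

Each extraction will proceed as follows.

1. We will vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. We will clear the lysate at 15,000 g for five minutes at room temperature.
3. We will combine the supernatant with an equal volume of absolute ethanol, load a silica RNA column and spin at 8,000 g for one minute.
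4. We will wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, repeating that spin each time.
5. We will dry the column at 13,000 g for five minutes and elute in 20 µL of water.
6. We will treat the RNA with DNase before library preparation.

The evidence covers few agar producers, and season or condition may alter recovery. We will therefore first extract three portions of the mixed spare powder, alongside three by CTAB. Among methods that supply 3 µg, we will choose on integrity, requiring a 28S/18S ratio of at least 1.0. We will look for absorbance ratios near 2, interpreting them cautiously below about 80 ng/µL. All twelve tank samples will then receive the same procedure.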